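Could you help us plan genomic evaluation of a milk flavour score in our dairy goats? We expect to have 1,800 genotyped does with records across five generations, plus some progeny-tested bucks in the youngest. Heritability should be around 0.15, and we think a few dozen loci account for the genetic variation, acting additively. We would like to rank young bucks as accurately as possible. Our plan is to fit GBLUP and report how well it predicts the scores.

A quick GBLUP-only report could leave you with a weaker ranking and no way of noticing. In simulated pigs, a tuned random forest is more accurate for additive traits with roughly 50 QTL, especially with records as scarce and noisy as yours, although it has no lead by 100 QTL. The advantage is unproven for real traits, so let your goats decide.

First, withhold the youngest generation. Fit GBLUP, a forest and BayesB to the older four, doing all tuning within those four. BayesB belongs here because a sparse linear model might capture the same gain.

Next, correlate each model's predictions with the withheld bucks' progeny-proven breeding values. Scoring against raw flavour records can reward non-additive effects. Estimate the uncertainty of each difference from GBLUP, for example by resampling families.

Also regress the proven values on the predictions. Expect a forest slope above one, and rescale if you need magnitudes.

Keep GBLUP if neither rival gains more than sampling error. Otherwise switch to the winner, taking BayesB if it matches the forest.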